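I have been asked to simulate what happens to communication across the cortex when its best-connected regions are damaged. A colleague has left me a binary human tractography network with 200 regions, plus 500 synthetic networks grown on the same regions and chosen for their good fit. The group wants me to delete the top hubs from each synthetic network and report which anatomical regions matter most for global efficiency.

My answer will name regions, so the hubs must be in the right places. These networks were chosen by max(KS), the largest gap between cumulative distributions of degree, clustering, betweenness and edge length. That mostly vouches for local wiring. Moving short edges to similarly distant pairs hurts the score most, probably by breaking triangles, while moving long edges costs less and displaces more hubs.

Before deleting anything, I will divide edges at 30 and 90 mm. In each band I need recovery, meaning shared edges over empirical edges, and the fraction of synthetic edges that are false. I should be prepared for half or more of the short edges to match and almost none of the long ones.

Next I will rank-correlate regional degree with the real network. Pairs of real people, at the same parcellation and density, will give me the range to reach on both that correlation and max(KS).

If long edges and hubs are wrong, picking different samples is unlikely to help. I will lesion the empirical network and ask for the wiring rule to be revisited.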